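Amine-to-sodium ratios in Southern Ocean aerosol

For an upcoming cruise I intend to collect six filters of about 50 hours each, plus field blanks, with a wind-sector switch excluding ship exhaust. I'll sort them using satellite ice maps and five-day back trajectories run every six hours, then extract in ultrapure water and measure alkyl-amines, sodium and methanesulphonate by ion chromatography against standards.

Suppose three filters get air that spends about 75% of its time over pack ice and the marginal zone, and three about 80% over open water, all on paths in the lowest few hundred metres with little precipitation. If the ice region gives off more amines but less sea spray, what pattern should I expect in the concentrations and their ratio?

The first thing to check is whether the air actually exchanged material with the surface beneath it. Polar marine boundary layers are typically a few hundred metres to a kilometre deep and mix within roughly an hour or a few hours. Shallow inversions over ice can isolate air for part of a path, but they would have to persist for most of five days, including over leads and the marginal zone, to erase the source signal. With both groups travelling equally low, altitude is an unlikely explanation for a difference.

Next, compare the aerosol's lifetime with the journey. With little precipitation, fine particles carrying amine salts last several days to a week, so they retain the trajectory's history. Coarse sea salt lasts roughly hours to a couple of days, so sodium is weighted toward recent winds and nearby water. That, along with the imperfect 75% and 80% sorting, will add scatter and soften the contrast. Reversing it would take consistently stronger spray near the ship during the ice-influenced samples, which nothing here suggests.

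The amounts also look workable. Assuming 20 to 80 L/min, 50 hours collects 60 to 240 m³. Amines at a rough 5 ng/m³ would give 30 to 120 μg/L in a 10 mL extract, within reach of ion chromatography. The lowest open-water values may approach the blanks, in which case you can report them as upper limits.

You should expect higher amine concentrations and lower sodium on the three ice-influenced filters, and therefore a higher amine-to-sodium ratio. The ratio should differ by more than either concentration does. For illustration, three times the amines with half the sodium gives a sixfold contrast. Methanesulphonate may well be higher too if the marginal zone is productive, although that depends on dimethyl sulphide emissions and doesn't follow from your premise alone.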